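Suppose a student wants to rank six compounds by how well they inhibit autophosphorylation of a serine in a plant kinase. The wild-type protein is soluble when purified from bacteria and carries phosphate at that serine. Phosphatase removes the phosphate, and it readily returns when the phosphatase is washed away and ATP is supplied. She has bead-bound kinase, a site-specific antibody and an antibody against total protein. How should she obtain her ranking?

She should dephosphorylate the wild type and measure how each compound affects the return of phosphate.

**1. Why is this preparation suitable?**

It performs the very reaction she wants to inhibit. Trouble arises when a kinase modifies a site during folding and cannot repeat the step after purification. Wild-type DYRK1A, for example, gains essentially no Ser97 phosphate with ATP after either phosphatase treatment or cold expression, so that assay uses a cold-expressed Y319E mutant. Her kinase readily rephosphorylates its serine, so a mutant would add work without solving any problem.

**2. What should she do at the bench?**

She first treats the beads with phosphatase and washes thoroughly, since leftover phosphatase would remove new phosphate. She divides them equally among tubes of her usual magnesium-containing kinase buffer. She then pre-incubates them with a dilution series of each compound, keeping the solvent concentration constant, and includes a vehicle control and a control that will receive no ATP.

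Next she adds the same concentration of ATP to every tube except that last control. She stops all reactions with SDS sample buffer at one time point, chosen so that the vehicle signal is still rising. Finally, she blots for the phosphoserine and for total kinase, keeping exposures within the linear range, and repeats the experiment independently.

**3. How does she turn the bands into a ranking?**

She divides each phosphoserine signal by its total kinase signal and calculates activity as (compound − no ATP)/(vehicle − no ATP). The subtraction removes any phosphate that survived the phosphatase. A value of one means no inhibition, and zero means complete inhibition. She fits a four-parameter logistic curve against concentration for each compound and compares the IC50 estimates across repeats. She should rank the six by these wild-type values, with the lowest IC50 marking the most potent compound under her conditions.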